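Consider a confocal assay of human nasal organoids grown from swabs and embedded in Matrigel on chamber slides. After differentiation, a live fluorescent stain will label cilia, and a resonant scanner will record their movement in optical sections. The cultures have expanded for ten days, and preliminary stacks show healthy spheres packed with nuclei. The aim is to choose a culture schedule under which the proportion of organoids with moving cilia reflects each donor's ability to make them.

The schedule follows from what produces the signal. Motion is recorded where cilia project into fluid. Cilia grow on the apical surface, which in Matrigel normally points toward the center. Visible beating therefore depends largely on an internal cavity.

Let h be the fraction of organoids that are hollow, p the probability that a hollow one beats, and s the probability for a solid one. The expected beating fraction is:

B = hp + (1 − h)s.

Since s is small, probably because cilia lack room, B is approximately hp. We want to learn p, so h must approach one. Lung organoids meet that condition during expansion. Nasal organoids mostly do not, so borrowing the direct switch used for lung can give a low B even from a capable donor. Better optics cannot compensate. We must raise h before differentiating.

1. Measure h and lumen widths on day 0. Exchange the expansion medium for Advanced DMEM/F-12 whose only additions are 1% each of the HEPES, GlutaMAX and penicillin/streptomycin stocks. This excludes growth factors, DAPT and other inhibitors. Replenish it on day 2.
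2. Measure again on day 4, when both quantities should be greater.
3. Now supply the differentiation signal, which is 10 µM DAPT in PneumaCult-ALI completed with its supplements, heparin and hydrocortisone. Renew it at two-day intervals.
4. On a fixed day 6–10 days later, scan the luminal borders at approximately 400×. Calculate B over every organoid, because dropping the solid ones conceals failure.
5. Verify cilia with acetylated tubulin staining. If B is low, examine h before adding more days of DAPT.

This reasoning is plausible, but its support is qualitative and laboratories report mixed outcomes. Test it by measuring h and B in neighboring chambers that skip the four-day step.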